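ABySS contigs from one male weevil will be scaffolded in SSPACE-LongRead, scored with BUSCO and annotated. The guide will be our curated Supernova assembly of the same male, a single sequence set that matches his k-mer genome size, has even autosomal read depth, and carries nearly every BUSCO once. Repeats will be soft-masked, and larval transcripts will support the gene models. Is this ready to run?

Rearrangements between guide and target are no concern, since both come from one animal.

One assembly is being built on another, and a guide can pass along its contents as well as its order. When it holds both alleles of a region, as a megabubbles export does, they can be installed as separate loci, making even clean contigs yield widespread false duplication.

That requires a redundant guide. This one's length, depth and gene content all show that it represents the genome once, which is the condition under which such scaffolding is appropriate. Proceed as drafted.

1. Scaffold the contigs with the curated guide.
2. Score the output with BUSCO.
3. Mask repeats and annotate.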